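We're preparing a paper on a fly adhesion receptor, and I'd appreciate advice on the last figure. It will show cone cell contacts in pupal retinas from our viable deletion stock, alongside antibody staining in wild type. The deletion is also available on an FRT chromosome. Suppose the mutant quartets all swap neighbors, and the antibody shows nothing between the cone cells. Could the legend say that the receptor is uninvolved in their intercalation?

Roughest would pass both of those tests. It is undetectable between cone cells, sitting at the quartet's outer boundary, and entirely mutant animals appear to make the swap. Nevertheless, its loss from both primary pigment cells disrupts the swap in most clusters, and loss from just the two cone cells coming together disrupts a sizeable minority. Your deletion stock can't show such effects because it never places a mutant cell beside a normal one.

Use the FRT chromosome to generate marked homozygous clones, and dissect at an age when wild-type clusters in those retinas have completed intercalation. Map the mutant cells in each cluster, including both primary pigment cells. Then build a table with a row for each combination of zero, one or two mutant cells in the parting, meeting and pigment pairs. Resist merging rows, as the many successful clusters would obscure the failures.

Compare the proportion defective in each mixed row with the row in which all six cells are mutant. A higher proportion means that uniform deletion hides an effect. Add that table to the figure and write the legend from it.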